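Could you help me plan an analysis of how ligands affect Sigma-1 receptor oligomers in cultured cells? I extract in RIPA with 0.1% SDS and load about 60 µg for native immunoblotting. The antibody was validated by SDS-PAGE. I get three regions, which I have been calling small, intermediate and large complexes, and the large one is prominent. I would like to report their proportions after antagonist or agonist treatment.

Plan on reporting two regions, because your "large complex" is probably not receptor. Heavy loads of RIPA lysate can give strong non-specific signal high on a native blot, even with an antibody validated on denatured samples. Counting it would overstate oligomerisation and understate your ligand effects.

First, establish specificity under native conditions. Blot wild-type and knockout extracts together, and reject any region that remains in the knockout. Everything else depends on this step.

Second, choose the load by comparing about 25 µg with your present 60 µg. Less protein reduces the top signal, while more helps reveal scarce oligomers. Stay high only if the regions are well resolved. Dilution cannot replace the knockout, since real signal also fades.

Third, expose intact cells to 2 µM BD-1047 for three hours. This antagonist should markedly strengthen the intermediate region at the expense of the small one. If both also vanish in the knockout, name them oligomers (O) and protomers (P), allowing that P may include dimers.

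Fourth, compute O/(O + P) and P/(O + P) inside each lane, with the top excluded throughout. Avoid scaling to a separate SDS-PAGE blot, as the antibody's response seems to vary with format.

Fifth, test agonists by competition. Untreated receptor is already mostly protomer in your buffer, so an agonist alone may appear inactive. Find a low antagonist dose that maintains oligomers, trying 0.05 µM initially. Co-incubate with increasing agonist and compare against antagonist alone, including PRE-084 as a positive control. An agonist with affinity near 100 nM may require a 100- to 1,000-fold excess. High doses of lipids may perturb membranes, so add a functional assay.

The evidence behind this plan is limited to one experimental system. Recheck the knockout whenever your conditions change, and present the fractions as properties of the extract, without inferring stoichiometry or the balance in living cells.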